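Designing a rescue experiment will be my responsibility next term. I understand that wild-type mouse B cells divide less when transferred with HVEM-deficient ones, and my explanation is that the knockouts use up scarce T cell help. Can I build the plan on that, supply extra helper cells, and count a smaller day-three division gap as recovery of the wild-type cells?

A smaller gap could mean either population moved. Wild-type neighbors can account for most of the division gap, and can carry an affinity-improving mutation more often, but depleted help is only one possible cause. The knockouts might instead hold helpers longer. I can measure recovery without assuming either. At each helper dose, I'll run matched knockout:reference and wild-type-littermate:reference mixes, comparing knockout with littermate and reference with reference. I'll treat extra help as a test of my idea, and judge rescue by whether the reference cells' own deficit shrinks.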